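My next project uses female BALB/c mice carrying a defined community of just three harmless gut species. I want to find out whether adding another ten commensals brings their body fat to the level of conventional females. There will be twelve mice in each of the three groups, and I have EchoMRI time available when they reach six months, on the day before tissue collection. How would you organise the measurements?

I would add blinded fat dissection, because mice with so few gut species can have enlarged caeca, and your extra strains might change caecal size as well as fat.

The known problem is in germ-free C57BL/6J males, as young adults on chow. Their scanned fat comes out lower after death and caecum removal, by a margin that varies up to about half. The scanner is probably reading caecal contents as fat, though the procedure itself may shift the value. For your females, that is grounds to check the scans.

Keep your scanning slot. At collection, record body weight, then remove and weigh each full caecum. Someone who has seen neither the caeca nor the group labels should then isolate and weigh the interscapular brown, inguinal white and visceral white depots, following agreed landmarks.

Analyse each depot in grams, adding body weight minus caecum as a covariate if the groups differ in size. Plot scanned fat against the depot total, marking the groups. Suspect interference if mice with large caeca sit higher or spread more widely at the same total.

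The depots are only an index of whole-body fat, but they exclude caecal contents, so judge your added strains on them.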